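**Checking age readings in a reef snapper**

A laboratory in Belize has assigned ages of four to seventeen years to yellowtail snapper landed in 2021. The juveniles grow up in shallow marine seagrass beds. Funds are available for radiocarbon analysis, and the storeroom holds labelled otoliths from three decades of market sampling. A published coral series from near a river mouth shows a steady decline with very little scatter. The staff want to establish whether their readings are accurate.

The edge of an adult otolith formed shortly before capture, so its date is known even when the fish's age is not. An archive can therefore show what local fish recorded each year.

A coral may record something different, however tight its fit. Freshwater can lower Δ14C, yet a colony near a river can still lie above the fish. For cores that match a reference on the decline since about 1980:

Estimated age − true age ≈ −(reference Δ14C − local known-age Δ14C)/|slope|.

A reference about 5‰ high thus endorses ages roughly two years too young, while correctly aged fish plot beneath it. A low reference reverses the error. The offset must be measured.

Begin by selecting 25 to 30 otoliths from several sites across the three decades. Mill adult edges about 0.2 mm deep along the ridges beside the sulcus, and use age-0 otoliths whole. Regress Δ14C on the midpoint of each sample's formation and calculate 95% prediction intervals. If the material comes from other species, confirm that known-age yellowtail juveniles fall within them.

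Compare this line with the coral in both level and slope over their common years. Read the coral's sampling design too, since it may have targeted floods or upwelling. Where the two disagree, rely on the otoliths.

Isolate each adult core by milling and cleaning a channel around it. Its date is capture year − zone count + spawning time as a year fraction + half the sampled period in years. Total the squared core residuals from the otolith line, then recalculate with all ages shifted by ±1, ±2 and ±3 years. The readings are supported if the unshifted total is smallest, and are too low if adding years fits best. Adjacent totals may be too close to exclude a one-year error.

Evidence for this procedure is limited to a few shallow-reef species in one region, up to about age 20, so measure offsets anew in each area. Estuarine, deep or upwelling-fed nurseries can deplete cores and make correct ages seem too high. An unknown nursery leaves the test inconclusive.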